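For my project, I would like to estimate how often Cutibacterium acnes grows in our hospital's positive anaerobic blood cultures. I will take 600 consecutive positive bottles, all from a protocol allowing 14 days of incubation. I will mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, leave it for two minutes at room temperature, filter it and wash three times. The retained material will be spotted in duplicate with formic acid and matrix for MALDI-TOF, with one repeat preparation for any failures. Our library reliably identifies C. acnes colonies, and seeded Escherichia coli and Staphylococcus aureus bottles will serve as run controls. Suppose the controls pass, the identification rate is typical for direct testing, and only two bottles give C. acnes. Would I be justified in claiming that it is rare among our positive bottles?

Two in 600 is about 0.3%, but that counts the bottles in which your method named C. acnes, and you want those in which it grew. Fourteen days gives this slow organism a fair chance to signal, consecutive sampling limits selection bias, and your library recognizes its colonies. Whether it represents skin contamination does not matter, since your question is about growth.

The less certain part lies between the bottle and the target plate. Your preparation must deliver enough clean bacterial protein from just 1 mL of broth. For that, the cells must stay intact in detergent at pH 11.7, because a filter keeps whole bacteria and lets released protein go. What shows that C. acnes does? Its colonies never meet the buffer, and your controls are other species. It could disappear from nearly every preparation, including the repeats, while the commoner organisms gave you a typical identification rate.

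Wall thickness is an unreliable guide here. It has been found experimentally that C. acnes can be lost, with lysis the suspected cause, although the evidence is sparse and other laboratories' results are mixed. You can check by passing a few blood-containing bottles seeded with C. acnes through your whole procedure. Failure there, with E. coli passing, would expose a blind spot for the very organism you are counting.

So the claim is not yet justified, and two is only a minimum. Subculture each bottle anaerobically from broth that has never touched the buffer, including bottles where another organism was named, since mixtures often yield one identification. Allow at least seven days, and calculate the frequency from the identified colonies.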